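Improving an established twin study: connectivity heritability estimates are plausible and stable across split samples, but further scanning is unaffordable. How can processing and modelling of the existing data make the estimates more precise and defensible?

The best investment is to model measurement error explicitly, because ordinary ACE models count it as unique environment and so understate heritability. Estimate connectivity separately for each run, or each half run, and fit ACE to their shared latent factor in OpenMx or umx. Report both conventional and latent estimates, noting that halves of one session still share that day's state.

Then, in rough order of value:

- Use more of the existing data. Adding any task runs, with evoked responses regressed out, usually improves reliability.
- Reduce the number of phenotypes. Network averages or multivariate models give steadier estimates than single edges.
- Improve denoising and alignment. Try ICA-FIX, surface registration and individualised parcels, choosing by reliability rather than by which gives the highest heritability.
- Include incomplete pairs and any siblings through full information maximum likelihood.
- Adjust for age, sex and motion. Motion is itself heritable, so also fit a bivariate model to assess its genetic overlap with connectivity. Mean framewise displacement misses how people move, so try covarying about five principal components of the trace's size, spikiness, spectrum and autocorrelation, averaged across runs. Add more if those features still predict residual connectivity. Report this alongside adjustment for the mean alone, since it can also remove real genetic variance.

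For defensibility, fix the primary pipeline beforehand, test equality of means and variances across zygosity, and show results with and without global signal regression. Give profile likelihood intervals and retain the full ACE model, since dropping C buys precision at the risk of inflating A. Keep families together in all resampling. If intervals remain wide, twin numbers are the limit, and meta-analysis with another cohort is the remedy.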